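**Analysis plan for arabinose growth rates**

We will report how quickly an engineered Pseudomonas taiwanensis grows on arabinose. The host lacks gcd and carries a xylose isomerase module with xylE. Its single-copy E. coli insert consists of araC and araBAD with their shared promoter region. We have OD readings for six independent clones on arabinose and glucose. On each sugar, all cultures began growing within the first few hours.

Long, uneven lags would raise concern that mutants had escaped a harmful component, and would call for testing that before increasing expression. In this background, araE can cause such lags even in single copy under its native promoter. Our insert lacks araE and the clones started promptly together, so ordinary fitting is appropriate.

We will regress ln(OD) on time over each exponential phase, using blank-corrected readings, and report the mean slope and standard deviation for each sugar. Because outcomes vary between labs, we will tabulate lags so readers can check their agreement.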